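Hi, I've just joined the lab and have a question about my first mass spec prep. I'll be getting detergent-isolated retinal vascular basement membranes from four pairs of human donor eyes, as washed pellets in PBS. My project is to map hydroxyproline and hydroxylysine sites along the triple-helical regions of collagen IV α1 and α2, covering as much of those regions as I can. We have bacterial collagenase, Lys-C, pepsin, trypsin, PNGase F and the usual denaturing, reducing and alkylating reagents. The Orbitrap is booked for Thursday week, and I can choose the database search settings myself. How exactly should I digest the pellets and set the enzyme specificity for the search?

If a stretch of helix is missing from our map, it could be because it never dissolved, because we cut it too small, or because the search could not recognize it. Adult basement membrane is heavily cross-linked, so the first is a real risk. Trypsin applied straight to the pellet could identify collagen IV convincingly while leaving much of the helix behind.

Bacterial collagenase would dissolve the material, but it cuts repeatedly before glycine in Gly-X-Y repeats, reducing much of our target to fragments too short to place. No search setting recovers those. Cold, limited pepsin suits us better because it attacks nonhelical regions and releases long helical segments. We may lose some sequence at collagen IV's interruptions, but that is a much smaller cost. Once heated and reduced, those segments become accessible to Lys-C and trypsin, and keeping everything in one tube avoids discarding undissolved collagen.

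Pepsin leaves some nontryptic ends, which a fully specific search would miss. Hydroxylysine, especially when glycosylated, also resists cleavage, so we need to allow missed cuts and sugar masses. PNGase F does not remove these O-linked sugars and adds little here. Methionine oxidation can mimic hydroxylation, so it belongs in the search, with sites assigned from flanking fragment ions.

Digest with pepsin (1:50 by mass) in 0.5 M acetic acid overnight at 4 °C. Dry everything, heat in bicarbonate/DTT (80 °C, 20 minutes), cool, add urea to 6 M and alkylate. Use Lys-C for four hours, dilute to 1 M urea, trypsinize overnight at 37 °C and desalt. Search semi-tryptic, with four missed cleavages, variable Pro/Lys/Met oxidation and galactosyl/glucosylgalactosyl-hydroxylysine. I'm fairly confident of broad, though incomplete, coverage.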